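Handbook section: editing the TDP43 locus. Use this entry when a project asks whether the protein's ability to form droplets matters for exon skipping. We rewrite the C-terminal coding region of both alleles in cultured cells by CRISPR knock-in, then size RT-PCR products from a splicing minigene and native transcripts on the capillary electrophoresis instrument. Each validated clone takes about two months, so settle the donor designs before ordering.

1. Change only the phenylalanines in the C-terminal disordered segments to serine, because this suffices to stop condensation and leaves splicing largely intact.
2. Retain the tyrosine, helix and both flanking tryptophans. Keeping the helix alone is insufficient, since the tryptophans also support skipping.
3. Edit the tryptophans in a separate line. Droplets should persist while reporter skipping falls, exposing a defect that an all-aromatic allele would wrongly attribute to condensation.
4. Verify condensation behavior and compare clones with similar protein levels, because abundance affects both condensation and splicing. Give most weight to a noncondensing clone that still works.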